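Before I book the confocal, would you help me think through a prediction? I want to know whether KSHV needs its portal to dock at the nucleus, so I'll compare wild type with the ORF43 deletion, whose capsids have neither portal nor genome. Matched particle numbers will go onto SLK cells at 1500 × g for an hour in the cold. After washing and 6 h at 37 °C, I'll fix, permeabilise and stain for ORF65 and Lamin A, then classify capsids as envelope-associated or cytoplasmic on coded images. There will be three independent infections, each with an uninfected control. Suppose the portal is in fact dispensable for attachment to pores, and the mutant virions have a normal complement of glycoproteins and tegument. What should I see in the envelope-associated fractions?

If I imagine wrongly concluding that the portal matters, the step my uninfected controls could not see is the journey to the nucleus. Slower mutant entry or transport would leave more capsids in the cytoplasm and resemble poor docking. But cold spinoculation synchronises entry, and the glycoproteins and tegument that drive entry and motor recruitment are normal by assumption. Arrival takes roughly an hour or two, so the mutant would need a delay of several hours to look clearly defective at 6 h. I see no good reason for that.

Next I wonder what happens after docking, since only wild type can eject DNA. If emptied capsids rapidly detached or lost ORF65 staining, the mutant could appear to dock better. However, herpesvirus capsids release their genomes through the portal and leave shells that can persist at pores for hours, and ORF65 staining does not depend on DNA. Some turnover could modestly favour the mutant, but I would not expect it to dominate.

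I also cannot resolve pore attachment with Lamin A, so some nearby capsids will count as envelope-associated. That adds background to both groups and could blur a subtle defect, but it should not create a difference between equally competent particles.

I would therefore expect similar envelope-associated fractions for mutant and wild type, with a mutant to wild-type ratio near 1 and clear capsid signal at the nuclear rim in both. I would book the confocal as planned.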